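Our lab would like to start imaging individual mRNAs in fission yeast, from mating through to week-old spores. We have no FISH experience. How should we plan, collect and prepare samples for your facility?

Start with a small smFISH pilot on vegetative cells, mating cells and week-old spores before collecting the full series. Opening the spore wall without losing RNA will be the hardest part.

- Order 30 to 48 labeled 20-base probes per transcript in a dye such as Quasar 570 or 670, plus a positive control set. For transcripts under about 600 bases, consider HCR.
- Mate an h90 strain on SPA or malt extract agar at 25 to 28°C. Collect about 100 million cells at 0, 4, 8, 12, 24 and 48 hours and seven days, from three independent cultures. Mating is asynchronous, so stage cells by shape and DAPI.
- Fix immediately in 4% formaldehyde for 30 minutes at room temperature, then wash in cold buffered 1.2 M sorbitol. Keep everything RNase-free.
- Digest with about 1 mg/mL Zymolyase 100T in sorbitol buffer with RNase inhibitor, testing 15, 30 and 60 minutes at 30°C for each stage. Stop when most cells turn phase-dark but keep their shape. Wash gently and store in 70% ethanol at 4°C, overnight to a week.
- Hybridize overnight at 37°C with about 125 nM probe in 2× SSC, 10% formamide and 10% dextran sulfate. Wash twice for 30 minutes at 37°C in 2× SSC with 10% formamide, stain with DAPI and mount in antifade on polylysine-coated #1.5 coverslips.

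Include a no-probe sample at every stage, because autofluorescence changes, and a deletion strain if available. Add an rRNA probe to a separate aliquot to test access, since dormant spores may contain little of your control mRNA. If spores stay blank with it, try longer digestion with additional wall-lytic enzymes, then cryosections.

Before ordering, send us your genes, transcript lengths and any fluorescent tags so we can check dyes against our filters. Book half a day for the pilot and bring freshly mounted slides. We'd start with widefield stacks at 0.2 µm spacing using a 100× oil objective.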